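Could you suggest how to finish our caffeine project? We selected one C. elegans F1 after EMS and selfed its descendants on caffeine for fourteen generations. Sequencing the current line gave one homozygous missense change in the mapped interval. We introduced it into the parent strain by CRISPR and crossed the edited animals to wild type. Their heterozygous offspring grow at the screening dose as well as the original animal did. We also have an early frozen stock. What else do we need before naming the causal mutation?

The usual approach is to sequence the established line and pursue homozygous variants, and its flaw is that it misses anything the line has lost. That matters when a selected F1 survived through two recessive loss-of-function mutations, both heterozygous. Selection can fix the one that suffices when homozygous while a partner in an essential gene disappears. One then needs the earliest stock and its heterozygous calls, even if the late line breeds true and one gene rescues it.

Your edited heterozygotes, however, already reproduce the founder's growth at the screening dose. One copy in a clean background explains the original animal, so you can proceed as usual.

1. Confirm the edit by sequencing, ideally in two independently edited lines.
2. Measure dose responses for wild type, heterozygotes and homozygotes side by side.
3. Report the change as a dominant cause of caffeine resistance.
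4. If you want the mechanism, compare it with a deletion heterozygote, since dominance alone does not establish gain of function.

Your early stock can stay frozen, because no partner search is needed.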